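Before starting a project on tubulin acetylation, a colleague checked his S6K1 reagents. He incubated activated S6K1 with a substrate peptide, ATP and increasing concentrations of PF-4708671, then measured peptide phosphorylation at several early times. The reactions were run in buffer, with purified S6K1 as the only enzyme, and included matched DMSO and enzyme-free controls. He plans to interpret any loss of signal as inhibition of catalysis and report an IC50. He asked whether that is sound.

His interpretation is sound. PF-4708671 becomes harder to interpret in living cells, where it blocks S6K1 while also raising the kinase's phosphorylation at Thr389. A cellular readout such as tubulin acetylation might then respond to lost activity, to loss of the dephosphorylated protein, or to a change in its location.

These reactions contain purified S6K1 as the only enzyme. There is no mTORC1 to add phosphate at Thr389, no phosphatase to remove it, and no nucleus to enter. The readout is also the catalytic product itself, so the ordinary analysis applies.

He should subtract the enzyme-free background and take each initial rate from the linear part of the time course. He should then divide by the DMSO rate, plot the remaining activity against log inhibitor concentration, and fit a sigmoidal curve. The concentration giving half-maximal inhibition is his IC50. He should report it with the spread between independent runs and the ATP and peptide concentrations, since the value depends on assay conditions.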